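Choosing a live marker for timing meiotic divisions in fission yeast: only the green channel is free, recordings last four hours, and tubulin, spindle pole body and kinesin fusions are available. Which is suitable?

I would use the spindle pole body fusion, such as Sid4-GFP. Its compact spots remain visible throughout meiosis, and it generally disturbs the spindle less than tagged tubulin or motors. One spot separating into two marks meiosis I spindle assembly, rapid separation marks anaphase B, and two becoming four marks meiosis II.

The others suit different aims:

- GFP-Atb2 is better if you need spindle breakdown or total spindle lifetime, which poles do not show directly. Keep expression low, since excess tagged tubulin changes microtubule dynamics.
- A kinesin fusion is best kept for studying that motor, because its signal varies with stage and tagging may impair it enough to alter meiosis I timing, even when growth, mitosis and spore counts look normal.

Start at 25°C with stacks of 11 to 13 planes, 0.5 µm apart, every two minutes, using low power and 50 to 100 ms exposures. Use one-minute intervals if you expect differences of only a few minutes. Choose zygotes whose horsetail movement is slowing, so that both divisions fit within four hours.

On the first run, check that filmed cells complete both divisions and sporulate like those in unilluminated fields. If the spots fade, bin the camera or image less often before raising the power. Score doubtful frames in the full stack, as two poles can overlap in a projection.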